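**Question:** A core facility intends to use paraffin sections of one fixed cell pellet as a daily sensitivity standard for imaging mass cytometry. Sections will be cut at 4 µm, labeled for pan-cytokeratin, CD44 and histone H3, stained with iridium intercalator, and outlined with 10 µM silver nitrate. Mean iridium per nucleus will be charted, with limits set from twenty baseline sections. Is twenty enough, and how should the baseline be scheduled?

**Model answer:** Sample size matters only once the standard measures what it is meant to. This one receives a second stain after the stain being quantified. Well-resolved signals do not show that two reagents are compatible, and a joint precipitate adds signal unrelated to either target. Replication merely estimates the contaminated value more precisely.

Here, deposits overlying nuclei would raise their iridium, and others could be segmented as nuclei themselves. If the amount varies between sections, the limits will widen and may hide a real loss of sensitivity. The size of this error cannot be predicted, so extra sections cannot be relied on to cover it.

The preparation must change first. Silver nitrate, even at 10 µM, can form flakes with a previously applied iridium intercalator, by an unknown mechanism, and the iridium channel is affected whether or not silver is analyzed.

Make all standards without silver: apply intercalator for ten minutes, wash for five in Tris-buffered saline, dip in doubly distilled water and dry overnight. Obtain outlines by scaling and averaging pan-cytokeratin and CD44, and check that iridium agrees with histone H3. Twenty of these silver-free sections, run on separate days, are then a reasonable starting baseline.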